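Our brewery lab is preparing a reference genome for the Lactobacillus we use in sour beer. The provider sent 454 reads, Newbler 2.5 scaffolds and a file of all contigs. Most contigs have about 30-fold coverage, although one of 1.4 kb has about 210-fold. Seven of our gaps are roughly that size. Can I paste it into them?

That depth suggests seven copies, but align before inserting anything, because pasting duplicates any overlap. Compare the contig with 1,000 bases from either side of each gap using BLASTN. Look for correctly oriented overlaps exceeding about 95% identity within the matching stretch. Each tip may belong to only one of the seven sites, so expect it to disagree at the others, and do not reject those joins. Check whether it matches another gap's flank. Wherever it disagrees, discard it and preserve the local unique sequence, then merge with one copy of each overlap.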